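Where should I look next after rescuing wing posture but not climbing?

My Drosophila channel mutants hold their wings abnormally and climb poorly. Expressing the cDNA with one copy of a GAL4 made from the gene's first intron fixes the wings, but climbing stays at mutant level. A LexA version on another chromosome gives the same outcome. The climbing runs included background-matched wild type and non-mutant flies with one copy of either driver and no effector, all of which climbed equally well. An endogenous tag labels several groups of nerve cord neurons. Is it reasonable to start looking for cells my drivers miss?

Best answer: Yes, that is a reasonable next move.

There is one circumstance in which this pattern misleads people. An enhancer fragment taken from the gene being studied can disturb a behavior by itself, which hides rescue of that behavior while another trait recovers. Because GAL4 and LexA versions share the fragment, both can fail for that reason. The sign is poor performance in otherwise normal flies carrying only the driver.

You already ran those flies, with both constructs, at the rescue copy number and in the climbing assay itself. They climbed normally, so you can go ahead with ordinary mapping.

1. Cross your GAL4 to a nuclear reporter and image it together with the endogenous tag. List the groups that express the channel but lack the reporter.

2. Choose drivers that cover those groups, along with a broad neuronal driver to establish whether this cDNA can restore climbing at all.

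3. Express the cDNA in mutants with each driver. Include wild type and the usual driver-only and effector-only controls, matched for age, sex and background. Score wings and climbing separately.

4. If no single group is enough, combine a new driver with your intronic one, since climbing may need the channel in both populations.

5. Where you get rescue, knock the gene down with the same driver in non-mutant flies. A climbing defect would support a requirement in those cells.

If the imaging reveals no missed cells, or even broad expression fails, turn to the other usual explanations. The driver may switch on too late, the dose may be wrong, or climbing may need a different isoform. A second mutation on the mutant chromosome is also possible, and you can test for it by placing your allele over a deficiency or an independent allele. Start with the imaging, because it tells you which stocks to order.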